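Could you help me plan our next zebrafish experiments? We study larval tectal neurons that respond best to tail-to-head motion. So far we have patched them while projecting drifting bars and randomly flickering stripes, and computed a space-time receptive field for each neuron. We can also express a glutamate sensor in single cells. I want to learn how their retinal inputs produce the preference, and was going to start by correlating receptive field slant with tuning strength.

A patched neuron's response to a stripe is the sum of many overlapping inputs, which conceals their separate shapes. Slant captures differences in their timing. Yet size, orientation or surround differences can be nearly as effective while leaving no distinctive mark on that map. Build the project around measuring single inputs spatially as well as temporally.

First, determine each neuron's preferred direction and image its dendrites, keeping regions small so that neighboring terminals do not inflate widths. Test every site with motion, since some retinal axons arrive already direction selective.

Second, display independent black or white stripes perpendicular to that direction. Use pilot responses to choose a width that resolves the input centers and an update interval within 20–200 ms. Repeat at other angles to detect elongation, and record until both halves of the data give matching maps.

Third, build onset-aligned averages for every site and stripe position in 20 ms bins. The central position gives kinetics, the profile at peak time gives width at half maximum, and the flanks give surround strength, extent and timing.

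Fourth, regress these measurements on input position along the preferred axis, nesting cells within fish.

Fifth, compare full-field flashes with moving bars. Going from tail to head in visual space, look for faster inputs, larger fields, or long axes rotating from perpendicular to parallel. Enlarging fields prolong motion responses without changing flash kinetics, so opposite duration gradients can support the same preference. Surrounds may grade in either direction and align peaks only during motion.

Finally, add the fitted inputs and predict reserved motion trials at several speeds. Score tuning as ΣR(θ)cos(θ)/ΣR(θ), with R the peak response at angle θ from preferred. Make each property uniform in turn and measure the loss.

This reasoning is based on models, so let those predictions tell you whether it holds in your fish. Inhibition could be stronger still and needs its own experiment.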